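Fura-2 imaging is meant to track calcium inside cells. It divides the dye's signals at two excitation wavelengths, in the expectation that fading will cancel. The signals can fade unequally, however, so the ratio drifts and distorts peaks and recovery.

Immunologists may divide a displayed protein fragment's signal by the total of its surface carrier. Rapidly degrading the source protein can raise that total too, probably by relieving a fragment shortage, and the increase is understated. Both methods trust a denominator that has its own behaviour.

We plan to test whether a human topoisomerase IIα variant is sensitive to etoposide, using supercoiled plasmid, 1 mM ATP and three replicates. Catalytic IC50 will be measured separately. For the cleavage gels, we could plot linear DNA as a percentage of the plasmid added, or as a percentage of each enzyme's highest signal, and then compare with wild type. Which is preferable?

The second option lets each sample set its own denominator, which hides any change shared by top and bottom.

| Case | Signal | Reference | Error |
|---|---|---|---|
| Calcium | First wavelength | Second wavelength | False drift |
| Display | Fragment | Carrier total | Understated rise |
| Etoposide | Linear DNA | Own maximum | Hidden resistance |

Choose the plasmid added. In bacterial enzymes, maximal cleavage can collapse while IC50 stays normal and the half-maximal cleavage concentration falls. How often human variants do this is unknown, but self-scaling would conceal it equally well.

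Match enzyme and DNA concentrations, check drug-free activity, and titrate to saturation. Subtract each enzyme's no-drug cleavage, then calculate the variant/wild-type plateau ratio with its uncertainty. Sensitivity requires both plateau and potency to survive. Report modest plateau losses as partial responses, since no cutoff is validated.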